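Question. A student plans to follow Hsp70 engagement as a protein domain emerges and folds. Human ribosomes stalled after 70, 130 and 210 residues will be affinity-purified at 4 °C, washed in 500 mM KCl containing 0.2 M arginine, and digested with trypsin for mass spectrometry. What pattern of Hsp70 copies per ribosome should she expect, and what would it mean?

Model answer. The design infers a binding partner from joint recovery. This overstates association whenever attached structures bring material of their own. Cultures of whole lymph nodes, for example, include bacteria stuck in the outer capsule that never reached the immune tissue.

Here the attached structure is the ribosome. Since it is common to all three samples, Hsp70 bound there could masquerade as engagement that persists through folding.

A low, flat value, perhaps 0.2, is plausible, although her protein may differ. This wash can remove most of the 40S, probably creating a site on the bridge protein eL24 even as it removes chaperones elsewhere. She must therefore not assume that the value underestimates chain binding.

She should look for depleted small-subunit proteins and recovered eIF6, a marker of free 60S, then compare Hsp70's length profile with that of eIF6. She should also map crosslinks. If the chain links to the tunnel exit while a constant amount of Hsp70 links only to the ribosome, she should report probable background, leaving engagement in cells unresolved.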